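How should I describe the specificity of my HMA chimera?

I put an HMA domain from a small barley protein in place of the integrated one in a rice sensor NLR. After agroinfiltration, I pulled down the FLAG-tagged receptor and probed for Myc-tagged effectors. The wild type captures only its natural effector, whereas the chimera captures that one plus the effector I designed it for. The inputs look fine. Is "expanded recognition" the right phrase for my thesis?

Make a receptor with the HMA cut out and its flanks joined, then repeat the blot with all three receptors against both effectors. The natural effector may be riding on the parts you never changed, which can happen even when it shows no binding to the purified replacement. A band in the deletion lane shows that the HMA is dispensable for that association.

Choose your wording from a cell death assay with the helper, including no-helper and no-effector controls. Write "expanded" if both effectors activate the chimera, and "switched" if only the new one does.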